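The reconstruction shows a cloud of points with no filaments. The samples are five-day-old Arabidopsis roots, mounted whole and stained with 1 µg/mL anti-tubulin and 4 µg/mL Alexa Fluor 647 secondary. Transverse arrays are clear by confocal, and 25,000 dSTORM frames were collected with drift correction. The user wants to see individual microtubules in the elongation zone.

Staining for a bright confocal image is standard, but in roots that much dye can bury single blinks in out-of-focus light and make them overlap. Stain fresh roots with the primary unchanged and the secondary cut a hundredfold, to 0.04 µg/mL. Bracket this with 0.02, 0.1 and 0.4 µg/mL. Keep whichever localizes most precisely while leaving filaments continuous. If blinks are isolated but filaments are broken, step back up and look for structural damage. This remedy has a mixed record across labs, so check it beside your original staining.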